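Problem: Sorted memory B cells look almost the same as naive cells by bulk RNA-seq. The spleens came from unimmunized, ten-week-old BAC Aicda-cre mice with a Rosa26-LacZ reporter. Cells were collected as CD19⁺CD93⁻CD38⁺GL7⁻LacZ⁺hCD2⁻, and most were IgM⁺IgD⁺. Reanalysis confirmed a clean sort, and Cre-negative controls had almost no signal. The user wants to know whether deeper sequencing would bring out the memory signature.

The telling detail is that most of the cells are IgM⁺IgD⁺, with only a sensitive reporter to distinguish them from naive cells. In young mice, much of that label can date from B-cell development. The CD93 gate removes transitional cells but admits their labeled mature descendants, and controls without Cre cannot expose this.

Before buying more reads, reopen the cytometry files or stain littermates. Calculate the LacZ⁺ percentage of T2 cells divided by the LacZ⁺ percentage of mature non-germinal-center cells. This roughly estimates the developmental contribution, provided labeling is stable and survival is equal. Experience differs among labs, so confirm the cause this way.

If the ratio is close to one, repeat the sort with the old gate as a parent. Collect IgM⁻IgD⁻ cells, ideally verified by IgG or IgA. If needed, separately collect non-marginal-zone IgM⁺ cells expressing CD73, CD80 or PD-L2. Expect far fewer cells and some loss of real memory, and combine spleens to compensate. Verify enrichment by comparing the fraction of mutated JH4 intron sequences with naive and germinal center controls.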